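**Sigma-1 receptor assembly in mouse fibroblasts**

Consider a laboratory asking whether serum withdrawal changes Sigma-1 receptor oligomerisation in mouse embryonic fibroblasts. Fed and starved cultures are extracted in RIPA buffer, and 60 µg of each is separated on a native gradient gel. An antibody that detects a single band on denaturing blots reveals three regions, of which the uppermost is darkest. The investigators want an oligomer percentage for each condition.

It is tempting to count everything above the lowest region as oligomer. In heavily loaded RIPA lysate, however, the uppermost band is probably non-specific. Native gels present different epitopes and complexes, so a clean denaturing blot cannot validate them. The error can be large: background equal to the whole specific signal turns a true 10% into (10 + 100)/200, or 55%. It also compresses differences between conditions. Establish which regions are receptor before measuring them.

1. Run wild-type and knockout fibroblast lysates on the same native gel at equal loads. Accept only regions that vanish in the knockout. This is the decisive control.
2. Compare about 25 and 60 µg per lane. Lighter loading reduces the top background, although fading alone proves nothing, since real bands also fade. Heavier loading reveals weak oligomers and is acceptable if the regions stay separate.
3. Expose intact cells to the antagonist BD-1047 at 2 µM for three hours. Expect the lower region to weaken severalfold and the middle to strengthen markedly.
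4. If the controls agree, label the top "non-specific," the middle "oligomers" and the bottom "protomers," remembering that the bottom may include dimers. Without controls, these labels are provisional.
5. Measure the middle intensity O and lower intensity P. Calculate O/(O + P) and P/(O + P) within each lane, leaving the top out entirely. Do not normalise to a separate denaturing blot, where antibody reactivity may differ.
6. Compare these fractions across independent fed and starved cultures.

The evidence for this pattern is limited to one cell line, antibody and buffer system, so the knockout comparison must settle the matter for fibroblasts. Repeat it whenever conditions change, because milder detergents can preserve real large assemblies. The final fractions describe what survives extraction and establish neither stoichiometry nor proportions in living cells.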